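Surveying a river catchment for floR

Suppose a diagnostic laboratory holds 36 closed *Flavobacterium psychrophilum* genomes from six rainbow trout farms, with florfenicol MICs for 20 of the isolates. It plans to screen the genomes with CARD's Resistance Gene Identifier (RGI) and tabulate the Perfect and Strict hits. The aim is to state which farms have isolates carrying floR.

A negative call is useful only if the screen can recover the variant concerned. Online RGI of 2023 and 2024 assigns a full-length floR variant from this species to the Loose category. Although the protein has about 99% identity to the reference, its bitscore is about 1% short of the required 750. A Perfect and Strict table excludes it unless close matches are nudged to Strict.

Before screening the collection, obtain a public assembly containing this 413-amino-acid variant. Analyse it with the laboratory's normal settings, with `rgi main --include_loose`, and with ResFinder. The outcome determines the next step.

**If the normal settings find floR,** Perfect and Strict output is adequate for this variant with that database. The 36 genomes can be screened as planned.

**If only the other two runs find it,** the settings are concealing the gene, and the following approach is the first to try.

1. Screen every genome with Loose hits included. Expect about a hundred distant hits in each, at less than 70% identity.
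2. Shortlist by identity and length. Provisional limits could be at least 80% protein identity and 80–120% of the reference length.
3. Verify that each alignment covers most of the reference, and note the gap between its bitscore and the cutoff.
4. Cross-check the assemblies in ResFinder, retaining imperfect matches, among which this variant appears.

**If no carrier is available,** inspect high-identity Loose hits and consult the second tool anyway.

On every branch, compare the calls with the 20 MICs, since finding a sequence twice does not demonstrate its function. Where the variant accompanies high-level resistance, it is the likely cause, an inference resting on association and sequence resemblance. A mildly raised MIC can occur without floR being detectable by either program.

Report floR as not detected on a farm only when its isolates are negative under settings that recover the carrier, or after both Loose inspection and the second tool find nothing.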